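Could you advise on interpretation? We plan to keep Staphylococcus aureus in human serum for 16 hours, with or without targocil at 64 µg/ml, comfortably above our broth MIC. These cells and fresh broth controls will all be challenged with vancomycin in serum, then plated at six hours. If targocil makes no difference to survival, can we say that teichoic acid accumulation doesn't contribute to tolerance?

Reviewers often ask about protein binding of the antibiotic, but challenging every group in serum takes care of that.

The weak link is that you know your blocking agent's power only from a simplified environment. Living things frequently yield under such conditions to something they can withstand in their real habitat. Wheat breeders meet this when field-resistant lines develop the fungal disease bunt in greenhouses, probably as a result of lengthy artificial chilling.

Your bacteria yield to targocil in broth, but you need their wall synthesis to yield in serum. If it doesn't, you would dismiss accumulation without ever having prevented it.

So no, you couldn't say that. In serum, where the cells don't replicate, this export inhibitor leaves D-alanylated teichoic acid above broth levels even at twice your dose. Tarocin A1 and tunicamycin, which act on the first enzyme, TarO, prevent the increase. We don't know why they differ from targocil.

Use them throughout the incubation at 64 and 128 µg/ml respectively, in separate cultures, since tunicamycin can also affect peptidoglycan. Confirm that neither lowers viable counts. Then quantify polymer by alcian blue gel and D-alanine enzymatically, from equal cell numbers. Draw your conclusion only if both inhibitors hold both measurements at broth levels.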